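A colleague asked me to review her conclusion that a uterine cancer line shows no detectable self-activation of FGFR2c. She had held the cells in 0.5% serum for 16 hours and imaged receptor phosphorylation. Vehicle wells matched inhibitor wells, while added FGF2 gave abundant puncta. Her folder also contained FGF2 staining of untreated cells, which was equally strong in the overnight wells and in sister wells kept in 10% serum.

Quiet basal wells beside a strong ligand response arise when a working receptor is receiving little stimulation. That can mislead if starvation has suppressed the cells' own FGF2, in which case the loop must be tested in 10% serum. Reports of such suppression vary between labs and cell types, so check ligand under both conditions in any new line. Her staining already does this, and FGF2 was preserved. Low serum was therefore a valid, clean condition. I approved her conclusion as written, without requesting a repeat.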